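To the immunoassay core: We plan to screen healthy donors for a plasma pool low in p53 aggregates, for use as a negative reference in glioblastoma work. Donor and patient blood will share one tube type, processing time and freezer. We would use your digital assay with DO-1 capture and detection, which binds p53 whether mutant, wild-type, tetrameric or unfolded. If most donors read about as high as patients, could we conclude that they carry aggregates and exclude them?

Reply: Unequal sample handling would be most people's first suspicion, but your shared protocol takes care of that. What concerns us is that the antibody also recognises a normal assembly of several chains. Requiring one antibody to bind twice establishes only that sites are repeated, so healthy complexes can be scored as aggregates.

High donor readings are in fact what this pair gives, probably because of native p53 dimers and tetramers. You could not infer aggregation from them, and might discard most of your suitable donors.

Please request DO-1 capture with biotinylated PAb240 detection. PAb240 binds a region exposed when p53 unfolds, and gives much better separation between patients and healthy people. Send us at least ten plasmas from each group, allowing 20 µL per well, and we will run both detectors side by side. Our recombinant positive control will look stronger with DO-1, so it should have no say in the decision. Once we have confirmed which pair puts patients clearly above donors and typical donors near the blank, use that pair to screen for your pool.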